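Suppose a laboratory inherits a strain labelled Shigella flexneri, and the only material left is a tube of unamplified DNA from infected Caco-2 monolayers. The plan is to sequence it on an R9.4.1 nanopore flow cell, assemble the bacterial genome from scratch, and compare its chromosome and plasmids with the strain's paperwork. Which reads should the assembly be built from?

Start with what the tube holds: human DNA and bacterial DNA. Alignment to hg38 removes the human reads that the aligner can place. Therefore:

unaligned pool = bacterial reads + human reads that escaped alignment + other unplaced reads.

An assembler works on every term. For Shigella in human cultures, this pool yields spurious plasmids made of human repeats and a chromosome entangled with the largest plasmid, so a correctly labelled strain could look wrong. Random subsampling shrinks all the terms alike and cannot help.

We therefore need a property of the first term that is visible without a bacterial reference. Shigella's Dam enzyme makes 6-methyladenine, mammals have no Dam, and unamplified DNA preserves the mark. The rule follows:

keep a read if it fails to align to the host and has 6-methyladenine in at least one Dam recognition site.

Such reads recover the true plasmids and the chromosome, although the latter may stay in a few pieces of uncertain orientation. So basecall with Guppy's all-context modification model, preserve the tags, apply the rule, and check the resulting Flye assembly against the paperwork.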